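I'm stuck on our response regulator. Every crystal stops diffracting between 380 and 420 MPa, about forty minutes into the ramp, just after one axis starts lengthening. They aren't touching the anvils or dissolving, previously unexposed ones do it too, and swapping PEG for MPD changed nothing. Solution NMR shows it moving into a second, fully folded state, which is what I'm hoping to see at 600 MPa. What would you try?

I'd try an overnight hold well below the threshold. The lengthening axis and reproducible failure suggest that the transition you want is starting, and a continuous ramp may leave mixed conformers that destroy lattice order.

Hold a fresh crystal near 260 MPa, where cell volume should still fall linearly, for 12 to 16 hours, even if diffraction weakens. Recheck the pressure, climb to 600 MPa at perhaps 50 MPa every five to ten minutes, and collect once the cell dimensions settle. These are starting guesses and may not work for your protein, so if diffraction fails, try a longer hold or another holding pressure.

If the lattice still can't accommodate the second state, crystallise it directly. If it resembles the activated form, rescreen with beryllofluoride, typically 5 mM beryllium chloride, 30 mM NaF and 7 mM magnesium chloride (beryllium is highly toxic). Compare HSQC spectra first to check that it is the same state. Then pressurise those crystals, which should have less rearranging to do. An activating mutation or binding partner could serve too.

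If only pressure populates it, try growing crystals in the cell at 500 to 600 MPa and collecting without decompressing. Solubility will shift, so expect to test several precipitant concentrations. A different ambient crystal form, with the moving region clear of contacts, is an easier but less certain option. Light glutaraldehyde cross-linking may help, though it can block the motion.

Also collect a full dataset from a separate crystal just as the axis starts lengthening. Difference maps may reveal the first movements and which contact to mutate.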